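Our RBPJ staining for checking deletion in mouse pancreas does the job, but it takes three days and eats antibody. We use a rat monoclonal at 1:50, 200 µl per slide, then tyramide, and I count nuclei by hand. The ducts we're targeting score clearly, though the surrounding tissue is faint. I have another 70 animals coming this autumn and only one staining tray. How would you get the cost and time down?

I'd try replacing the rat antibody and tyramide with rabbit monoclonal D10A4 (Cell Signaling), an HRP polymer and DAB. That takes one overnight incubation and will probably need much less antibody. Test 1:200, 1:500 and 1:1,000 after citrate retrieval on known controls and mutants, and switch only if the duct scores match your current method. If you need fluorescent co-labeling, test a far red secondary instead.

If your rat clone is T6709, it may favor Notch-active cells such as ducts, so D10A4, which detects total RBPJ, may stain the surrounding nuclei more strongly. That preference may not hold in every tissue, so check on adjacent control sections.

These changes help with either antibody:

- Ring sections with a hydrophobic pen and use about 50 µl, cutting antibody use fourfold. Even at 1:50, 70 sections then need only 70 µl of stock.
- Make extra trays from lidded boxes, wet paper towels and pipettes as rails. Do retrieval and washes in racks, running three batches of about 24 with mixed genotypes and a reference control in each.
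- Scan the slides and count in QuPath, which is free. Outline the ducts, run positive cell detection, and check it against about ten hand-counted images before fixing the settings.
- Buy enough of one antibody lot for the whole cohort.

If the rabbit antibody disappoints, titrate your rat one to 1:100 and 1:200 with tyramide. Stop diluting before the faint neighboring nuclei disappear, because they show that a negative duct reflects deletion rather than failed staining.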